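A water drop spreads completely flat on a hydrogel implant thickly coated with water-attracting polymer. Yet that implant can provoke more scarring than a bare one, probably because unchecked chain growth roughens it. A very short, smooth coat can prevent the scar.

Likewise, a highly concentrated mineral bath, meant to hurry the regrowth of tooth enamel, can leave a disordered crust, probably through spontaneous precipitation. A slower bath lets a guiding coating build aligned crystals. Both processes can be driven past their best.

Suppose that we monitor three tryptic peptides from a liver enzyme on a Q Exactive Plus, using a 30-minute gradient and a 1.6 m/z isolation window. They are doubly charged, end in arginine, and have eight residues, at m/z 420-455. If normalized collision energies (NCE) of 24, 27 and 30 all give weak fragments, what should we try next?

All three trials apply similar force, and when an entire search lies beyond the optimum, every trial spoils product. Here the product is fragment ions. Short peptides probably cleave so readily that surplus energy destroys their useful fragments, so good targets could be discarded as insensitive.

For such peptides on this instrument, signal is usually greatest at a direct collision energy of 10-12, about half the 20-22 converted from NCE 27. Switch to direct energy, begin at the minimum of 10, and add 2 per injection until the summed fragment area clearly falls. The curve may only descend. If so, use 10 and report the maximum as lying at the instrument limit.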